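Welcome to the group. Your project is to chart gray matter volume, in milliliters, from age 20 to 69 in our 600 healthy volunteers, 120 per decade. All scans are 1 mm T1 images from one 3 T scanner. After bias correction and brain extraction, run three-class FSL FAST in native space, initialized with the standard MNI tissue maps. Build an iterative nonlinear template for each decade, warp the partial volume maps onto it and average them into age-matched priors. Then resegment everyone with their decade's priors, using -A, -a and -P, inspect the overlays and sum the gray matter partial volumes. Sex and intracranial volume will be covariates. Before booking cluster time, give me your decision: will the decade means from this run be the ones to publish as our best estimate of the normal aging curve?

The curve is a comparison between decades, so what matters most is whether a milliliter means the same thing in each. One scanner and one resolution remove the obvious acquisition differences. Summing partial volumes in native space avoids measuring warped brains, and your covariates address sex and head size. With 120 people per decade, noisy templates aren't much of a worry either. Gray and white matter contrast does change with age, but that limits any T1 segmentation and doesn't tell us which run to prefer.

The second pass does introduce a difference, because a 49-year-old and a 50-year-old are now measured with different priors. Whether that helps or harms depends on what those priors contain. They look like independent knowledge of each decade's anatomy, but they are just our first-pass labels averaged. Averaging 120 people removes their individual errors and keeps whatever they share, and every one of them shares an MNI starting point. Age matching therefore cannot certify the priors as unbiased.

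I can't tell by argument whether a mere starting point leaves a mark. Experimental evidence, though limited, indicates that it does. MNI initialization gives poorer tissue labels than using no priors, and custom priors inherit part of that bias, so falling back on our first pass would be worse still. Gray matter comes out best with age-matched priors made from prior-free segmentations and applied with -P, although that is less directly established at older ages.

So no, I wouldn't publish the means from the run as written. I'll drop the MNI maps from the first pass, build the five decade priors from that output, and resegment all 600 with -A, -a and -P for the published means. Running a few scans per decade with both starts will reveal the shift here, and segmenting volunteers near decade boundaries with both neighboring priors will show whether switching priors creates steps.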